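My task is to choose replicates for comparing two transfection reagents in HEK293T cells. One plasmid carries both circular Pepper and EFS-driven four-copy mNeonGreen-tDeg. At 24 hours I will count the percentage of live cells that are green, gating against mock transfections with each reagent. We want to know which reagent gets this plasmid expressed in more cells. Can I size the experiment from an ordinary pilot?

Reagent autofluorescence might worry people, but the mock wells account for it. The feature that stops me is a heavily supplied protein, which may slip its normal regulation. Overexpressed TRPM6/TRPM7 channels reportedly ignore an inhibitor that curbs native ones, for reasons still unsettled.

Something of the kind does happen here. EFS pushes tDeg beyond the range where it stays dark without Pepper, probably by overwhelming degradation, so activation is about twofold instead of UbC's tenfold. That would matter if I were taking green as evidence of Pepper.

But I only need green to mean that the plasmid is expressed, and that holds whether Pepper protected the protein or it simply escaped destruction. I'll keep EFS, run the usual pilot on three separate days, and calculate replicates from the variation in the paired differences in percentage green.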